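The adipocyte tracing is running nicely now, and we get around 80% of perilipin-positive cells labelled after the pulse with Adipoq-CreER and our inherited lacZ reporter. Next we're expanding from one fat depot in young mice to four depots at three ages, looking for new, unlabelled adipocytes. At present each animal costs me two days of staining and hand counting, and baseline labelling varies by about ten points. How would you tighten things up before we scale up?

I'd switch reporter to Rosa26-mTmG before scaling up. Its membrane label outlines each adipocyte, making old cells green and new or unrecombined cells red, which suits automated counting. LacZ is hard to assign in such thin cytoplasm and may explain some of your variation. Breeding costs a few months, so compare both reporters in a small pilot before ageing cohorts.

- Image fixed whole mounts by confocal with a far-red lipid stain, which avoids sectioning. Segment with Cellpose, validate against a few blind hand counts, and score about 1,000 cells per depot from systematically spaced fields.
- Standardise the pulse, for example at 50 to 100 mg/kg tamoxifen daily for five days. Use the lowest effective dose, since tamoxifen lingers in fat and can itself cause adipocyte turnover, and allow a consistent washout of several weeks.
- Include baseline littermates for every depot, age and sex, since recombination efficiency can differ, plus oil-only controls for leak. With 20% already unlabelled, a ten-point spread could hide modest adipogenesis, so set group sizes from the variation between mice.
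- Give EdU during the chase in a subset to confirm new cells independently.

If your lacZ mice are already ageing, keep them and try beta-galactosidase and perilipin immunofluorescence with automated counting, but don't mix reporters within a comparison. Some reporters, especially random insertions, go silent in certain cells, which would make old adipocytes look new. Yours may be fine in fat, but if you keep it, check that a germline-recombined version labels nearly all adipocytes in each depot at your harvest ages.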